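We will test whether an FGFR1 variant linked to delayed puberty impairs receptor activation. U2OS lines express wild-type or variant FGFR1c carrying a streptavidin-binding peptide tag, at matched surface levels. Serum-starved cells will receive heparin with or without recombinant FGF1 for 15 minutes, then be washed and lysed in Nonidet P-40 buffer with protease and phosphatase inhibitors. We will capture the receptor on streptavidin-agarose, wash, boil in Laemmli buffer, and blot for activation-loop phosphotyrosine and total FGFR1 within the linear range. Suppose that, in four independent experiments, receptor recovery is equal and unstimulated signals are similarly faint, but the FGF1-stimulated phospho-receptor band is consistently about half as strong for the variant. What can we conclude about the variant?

Your lines have matched surface receptor, you recover equal amounts, and the blots are in the linear range. That leaves poor delivery to the membrane, unequal loading and signal saturation as weak explanations for a twofold difference seen four times.

Capture through the tag should not depend on phosphorylation, so it is unlikely to select different activation states in the two lines. Endogenous FGFRs could accompany the tagged receptor and cross-react with the antibody, but they should be a minor contribution against a shared cell background. Dephosphorylation after lysis is limited by the inhibitors and should affect both samples similarly. Provided the substitution lies outside the antibody's epitope, the weaker band should mean less phosphorylation.

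The faint unstimulated signals also help. They give no suggestion that the variant was already active and had become desensitised, although they are too weak to establish identical basal activity.

The FGF1 concentration limits how far the number generalises. At a low dose, weaker binding could halve the signal, with the gap closing as ligand rises. At saturation, the same gap would point towards dimerisation or kinase function, while a great excess of ligand or heparin could reduce productive pairing. Likewise, at two minutes you would mostly see onset, and at an hour mostly shutdown. Fifteen minutes is probably near the plateau or early decline, so slower activation or faster dephosphorylation could contribute. These would explain the deficit rather than make it an artefact.

I would conclude that the variant reduces FGF1-stimulated activation-loop phosphorylation to about half the wild-type level under your conditions, supporting a partial loss of function that is not explained by surface abundance. Just confirm from the variant's position that it spares the antibody's epitope, and report the dose and time with the result. I am confident in that reading, and it needs no further experiment. It makes a contribution to delayed puberty more plausible, but does not establish causation or identify which step in activation is affected.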